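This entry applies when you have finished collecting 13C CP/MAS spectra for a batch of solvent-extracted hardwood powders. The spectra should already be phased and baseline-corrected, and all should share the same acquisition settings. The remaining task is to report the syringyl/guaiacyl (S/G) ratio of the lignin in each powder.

Fit constrained peaks rather than subtracting a softwood spectrum. Subtraction roughly halves S/G and narrows its range, probably because softwood's 153 ppm shoulder cancels true S signal.

1. Fit a representative spectrum with S at 153 ppm and G at 148.5 and 146.5 ppm, adding neighbors because they overlap.
2. Lock positions, widths and shapes, and fit only amplitudes throughout the batch, because unconstrained overlapping peaks trade area.
3. Divide the S area by the total G area, uncorrected, since each unit supplies two carbons.
4. Verify several powders by HSQC, because other labs report mixed results.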